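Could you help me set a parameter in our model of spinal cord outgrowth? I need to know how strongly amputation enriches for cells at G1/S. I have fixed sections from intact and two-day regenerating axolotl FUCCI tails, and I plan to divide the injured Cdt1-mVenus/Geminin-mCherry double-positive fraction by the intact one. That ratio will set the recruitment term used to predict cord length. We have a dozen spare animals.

Split the double-positives with a long EdU pulse before taking any ratio. Your reporter displays both colors twice, at G1/S and from G2/M through mitosis, so your counts may combine two populations. The denominator worries me most. Early regenerating double-positives can be nearly all G1/S, but intact tissue may have a different mixture, which would make you underestimate enrichment.

Label new animals in both conditions up to fixation. Exceed G2 plus M, around 9 hours, without allowing labeled daughters to reach G1/S. A quick pulse would miss cells that had already finished replicating.

Set aside condensed mitoses. Among the other double-positives, those with EdU are G2/M, and those that have yet to incorporate it are G1/S. Multiply each condition's double-positive fraction by its own EdU-negative share, then take your ratio. You will still need a time course to infer a rate.

Other groups have had mixed results, so test this in your animals. Mitoses and most mCherry-only nuclei should be labeled, with almost no label in mVenus-only nuclei.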